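A sugar analyst would assume that a chain untouched by a galactose-removing enzyme has no terminal galactose. However, zebrafish egg chains can end in one galactose attached to another, which resists the bovine testis enzyme and goes uncounted.

Similarly, an antiserum raised against an unmodified peptide can miss the protein on blots when a fatty acid is attached nearby, possibly through masking. In both cases, a reagent that works on one form overlooks another.

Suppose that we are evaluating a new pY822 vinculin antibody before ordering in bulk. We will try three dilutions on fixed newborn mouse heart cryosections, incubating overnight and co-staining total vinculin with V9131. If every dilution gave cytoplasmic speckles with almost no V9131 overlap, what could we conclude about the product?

This test presumes that the reference recognises all forms, but a modification can put a recognition site out of reach. Like the enzyme and antiserum, V9131 has a blind spot, and we could reject a good antibody. In developing heart, pY822 occupies mainly cytoplasmic puncta that neither V9131 nor V4505 labels, perhaps because conformation changes. Judge the product independently:

1. Stain wild-type and non-phosphorylatable Y822F newborn hearts together. Genuine puncta should be absent from the mutant.
2. Without mutants, use phosphatase treatment and a second phospho-antibody, recording these as weaker evidence.
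3. Image whole alpha-actinin-positive cells in single confocal planes, and leave V9131 overlap out of the acceptance criteria.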